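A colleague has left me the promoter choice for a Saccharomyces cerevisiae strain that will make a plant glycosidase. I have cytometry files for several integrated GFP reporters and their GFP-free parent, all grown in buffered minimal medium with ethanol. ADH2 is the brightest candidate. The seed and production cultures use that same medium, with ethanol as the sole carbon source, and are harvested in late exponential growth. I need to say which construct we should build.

Reporter readings arise from protein accumulated under a culture's particular conditions, so they carry over best to cultures with the same history. Ethanol readings mislead when they are used to predict expression after a minimal glucose batch runs out of sugar. There ADH2 can be far weaker, and I would start with SSA1 for a two-day harvest.

Our cells grow on ethanol from seed to harvest, in the medium used for the reporters. They never pass through glucose exhaustion, so these files already describe the process, and I can take the ranking as it stands.

I will do the routine correction of mean fluorescence for forward and side scatter, N = FL / sqrt(FSC × SSC), and record 100 × (N / Nref − 1) relative to the parent. Provided ADH2 still leads, it is my choice.

We will put the glycosidase gene in place of GFP, keeping the locus and terminator, and confirm growth and enzyme titre at the normal harvest, as we would for any new production strain.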